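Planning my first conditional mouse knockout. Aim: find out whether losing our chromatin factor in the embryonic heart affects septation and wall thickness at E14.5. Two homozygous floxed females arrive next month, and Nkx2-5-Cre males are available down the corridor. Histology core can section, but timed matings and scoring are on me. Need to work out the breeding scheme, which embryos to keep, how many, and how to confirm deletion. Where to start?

I'll start by crossing Cre males to both females, then mate Cre/+; flox/+ sons to flox/flox females, giving one quarter knockouts (unless my gene shares chromosome 17 with Nkx2-5). I'll need more dams, so I should order a floxed male now and allow four to five months.

Counting noon on plug day as E0.5, I'll keep every embryo, genotype yolk sacs and stage by limbs, since septation only just finishes at E14.5. Five or six litters should give eight to ten per genotype for blind scoring of serial transverse sections. Cre-positive flox/+ littermates are essential controls, because the knock-in disrupts Nkx2-5.

I'll confirm deletion by recombination PCR and immunostaining, expecting residual signal in non-myocytes. If knockouts are missing or resorbing, I'll collect at E10.5 to E12.5.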